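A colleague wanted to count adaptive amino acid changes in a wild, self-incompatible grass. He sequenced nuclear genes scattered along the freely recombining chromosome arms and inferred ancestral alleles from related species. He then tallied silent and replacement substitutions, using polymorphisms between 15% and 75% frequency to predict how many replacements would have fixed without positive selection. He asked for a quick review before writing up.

The window is reasonable. Dropping variants above 75% becomes a concern in fully linked sequences, where sweeps pull slightly harmful mutations to fixation and the nearly fixed variants reveal that weakened constraint. Omitting them there tends to exaggerate adaptation. His genes recombine freely in an outcrossing plant, which lets beneficial alleles shed such passengers. He can keep 15–75% and report a = kA − kS × PA/(PS + 1), where k counts substitutions, P counts polymorphisms in the window, and A and S denote replacement and silent changes.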